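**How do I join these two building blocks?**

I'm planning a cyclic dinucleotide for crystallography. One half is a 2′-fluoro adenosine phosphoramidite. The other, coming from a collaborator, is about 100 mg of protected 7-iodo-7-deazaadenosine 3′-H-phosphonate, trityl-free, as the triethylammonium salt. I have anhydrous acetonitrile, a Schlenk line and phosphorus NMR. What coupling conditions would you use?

**Best answer**

Your material arrives one stage ahead of where the standard method begins, which invites a shortcut. But an early stage can quietly prepare a compound for the next solvent, quite apart from its stated purpose.

Go straight to coupling here and the salt may barely dissolve, costing you a scarce sample however much pyridinium trifluoroacetate you add. Ethylthiotetrazole doesn't fix it either.

Do the acid and pyridine treatment anyway, if your protecting groups allow. It helps this trityl-free salt dissolve and couple, probably through a change of ionic form. In dichloromethane (12 mL per mmol), add 10 equivalents of water and an equal solvent volume of 6% dichloroacetic acid in dichloromethane. Wait 10 minutes, add 18 equivalents of pyridine, and evaporate. Co-evaporate three times with dry acetonitrile, skipping any workup. When the residue has dissolved at 0.4 M, add 1.3 equivalents of amidite, diluting to 0.1 M, and stir for 10 minutes without adding an activator.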